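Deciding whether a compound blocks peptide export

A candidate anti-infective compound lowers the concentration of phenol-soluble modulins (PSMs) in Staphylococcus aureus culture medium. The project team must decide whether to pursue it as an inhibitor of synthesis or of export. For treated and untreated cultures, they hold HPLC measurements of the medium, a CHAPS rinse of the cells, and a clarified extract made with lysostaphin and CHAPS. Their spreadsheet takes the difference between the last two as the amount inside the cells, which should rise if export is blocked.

The decision cannot rest on this subtraction, which assumes that the lysate contains the whole surface pool plus the cell contents. In practice, a cleared lysate can yield less PSM than the rinse alone. A small or negative difference could therefore conceal accumulation and lead the team to dismiss an export inhibitor.

Delete the intracellular column, and compare the medium and the intact-cell rinse separately. For each, divide the measured mass by culture volume × fraction carried forward × fraction injected. Their sum is the recovered extracellular PSM, of which the surface ordinarily contributes roughly 10–20%. A fall in that sum is compatible with either reduced synthesis or reduced export.

The loss on lysis has little documentation across strains, and binding to released proteins or lipids is only a proposed cause. To assess it, prepare intact and lysed portions under each treatment, with and without a peptide spike before centrifugation. The increase due to the spike, divided by the amount added, gives recovery. Leave the compound's mechanism open until independent evidence, such as a validated intracellular assay, distinguishes the alternatives.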